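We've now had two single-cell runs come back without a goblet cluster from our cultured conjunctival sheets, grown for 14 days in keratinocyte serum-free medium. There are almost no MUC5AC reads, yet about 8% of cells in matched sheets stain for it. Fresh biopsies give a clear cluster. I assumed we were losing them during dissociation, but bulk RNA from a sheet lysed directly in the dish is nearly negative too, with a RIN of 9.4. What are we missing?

My best bet is that the sheets have largely stopped making MUC5AC. Cells can still stain and release mucin after transcripts become undetectable, probably from leftover stores, particularly in unpassaged cultures. Your bulk result argues strongly against dissociation loss, and keratinocyte serum-free medium favors proliferating, undifferentiated cells.

Nonspecific antibody binding or autofluorescent dying cells could also explain the 8%.

The quickest discriminator is MUC5AC RNA in situ hybridization with a second, independent antibody, on a sheet and a biopsy together. Include isotype and secondary-only controls, plus Alcian blue/PAS with diastase, since glycogen also stains with PAS. Granule-filled cells positive with both antibodies but lacking RNA suggest stored mucin. Diffuse staining with only the original antibody suggests artifact. Abundant RNA would send you back to sampling differences or read mapping.

To confirm fading production, compare days 7 and 14 with fresh cells from the same donor by qPCR and western blot. Quantify the smear around 500 kDa and above, since smaller bands can persist. Follow mucin in lysate and medium too, per total cell protein, with equal collection intervals.

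Meanwhile, search your existing data for SPDEF, TFF1 and TFF3. If those are missing too, the whole goblet program is off.

I'd hold off on a third run. Expand in your current medium, then compare 7 to 14 days in serum-containing DMEM/F12, with or without airlift and 10 µM DAPT, and sequence once qPCR shows convincing, sustained MUC5AC induction. If it doesn't, conjunctival organoids are a good alternative.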